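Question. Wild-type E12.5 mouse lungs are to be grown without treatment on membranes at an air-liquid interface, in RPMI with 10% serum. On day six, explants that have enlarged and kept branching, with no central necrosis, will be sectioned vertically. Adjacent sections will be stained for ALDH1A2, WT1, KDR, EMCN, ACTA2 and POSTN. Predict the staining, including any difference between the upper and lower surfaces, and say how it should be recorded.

Model answer. Oxygen starvation in thick tissue is the familiar hazard, but selecting growing explants without necrosis makes widespread death an unlikely explanation for what is seen.

The harder issue is that the textbook distribution of each protein describes an organ developing inside an animal. Good growth elsewhere doesn't guarantee the same gene expression, and individual markers may drift while others stay put. It is tempting to predict a mesothelial line along the free upper surface, interrupted only against the membrane. An observer expecting that would mark normal specimens as injured, and might also read poor KDR staining as vessel loss.

General reasoning cannot identify which markers drift, so the prediction rests on limited observations of this system. ACTA2 in smooth muscle, POSTN in fibroblast matrix and EMCN in endothelium should resemble their patterns in vivo, as would TAGLN. KDR will be unreliable despite the presence of endothelium. Neither WT1 nor ALDH1A2 can be expected to outline either surface. This need not mean blank sections, and it doesn't establish whether mesothelial cells vanish or change identity. The cause is unknown.

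Uncultured E14.5 lung should be processed alongside, since correct staining there would point to an effect of culture. Only markers that label the expected structures across independent explants should be scored. Unless WT1 or ALDH1A2 meets that standard, the record should say "mesothelium not assessable", with no coverage value and no defect entered.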